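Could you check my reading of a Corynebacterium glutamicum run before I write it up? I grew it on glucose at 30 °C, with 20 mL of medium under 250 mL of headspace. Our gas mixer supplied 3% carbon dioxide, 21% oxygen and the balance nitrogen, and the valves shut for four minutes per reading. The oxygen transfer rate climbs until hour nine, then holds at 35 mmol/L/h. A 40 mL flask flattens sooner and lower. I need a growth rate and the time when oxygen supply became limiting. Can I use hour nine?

Yes, use hour nine. The start of a plateau becomes misleading when the feed contains just a few percent oxygen. Those curves round off over hours, probably in part because the cells draw down the headspace oxygen, so growth slows well before the trace is level. Your blend has as much oxygen as air, and the standard analysis applies.

The share consumed per closure is OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), where OTR is your transfer rate. Your settings give about 2%, taking the headspace from 21% to roughly 20.5%. The driving force hardly changes.

Plot ln(OTR) against time, discard the lag, and fit the linear stretch leading up to hour nine. Report the slope as the specific growth rate and the corner as the onset of oxygen limitation. Quote 35 mmol/L/h as the transfer capacity at that fill and shaking speed. The earlier, lower plateau at 40 mL already supports this interpretation.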